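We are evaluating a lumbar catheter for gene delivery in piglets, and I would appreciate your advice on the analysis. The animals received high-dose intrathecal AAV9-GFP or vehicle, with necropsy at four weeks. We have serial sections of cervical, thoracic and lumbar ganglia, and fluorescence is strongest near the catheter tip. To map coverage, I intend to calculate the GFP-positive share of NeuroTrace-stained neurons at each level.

Your map could understate delivery just where expression is strongest. In mice, heavily expressing neurons can lose their Nissl signal, and satellite cell nodules can replace neurons. Whether piglets lose the stain too is uncertain, so check each level.

1. On coded slides with GFP off, mark NeuroTrace-stained neurons showing a nucleus. This gives N.
2. Turn on GFP, avoiding saturation, and mark additional nucleated cells of neuronal size and shape. Set ambiguous ones aside.
3. Use one vehicle-derived threshold to obtain P original positives and A additional positives.
4. Map both 100 × P/N and 100 × (P + A)/(N + A) per animal and level. The latter is a reasoned correction without formal validation. Use a second neuronal marker to look for cells missing both signals.
5. Record packed clusters of small nuclei separately. Have neighboring hematoxylin and eosin sections rated blind, from normal, through mononuclear cell increases, to nodules replacing neurons.
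6. Compare neuron counts and sizes with level-matched controls. Quantifying loss would require stereology.

Show lesion grades beside the coverage map, and label percentages from damaged ganglia as referring to surviving neurons.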